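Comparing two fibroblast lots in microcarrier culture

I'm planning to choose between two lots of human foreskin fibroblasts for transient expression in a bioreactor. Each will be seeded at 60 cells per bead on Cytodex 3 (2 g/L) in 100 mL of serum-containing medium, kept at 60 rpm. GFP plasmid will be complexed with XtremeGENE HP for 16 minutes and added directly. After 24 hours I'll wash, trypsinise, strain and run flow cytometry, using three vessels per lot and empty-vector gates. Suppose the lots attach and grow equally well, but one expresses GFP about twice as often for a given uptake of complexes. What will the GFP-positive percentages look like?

I picture myself as a fibroblast spread on a collagen-coated bead. My bead travels with the liquid, so at 60 rpm I feel mild shear and occasional bumps. Could that keep complexes off me? They are tiny, feel very little drag near my membrane and stick electrostatically, while stirring keeps bringing more. Mixing would have to nearly abolish delivery, or affect one lot selectively, to spoil the comparison. Neither seems likely under identical, gentle conditions.

Next I notice my neighbours. Sixty cells on a bead of roughly 0.001 square centimetres is fairly crowded, so I may divide less often and let less plasmid into my nucleus. That could lower the absolute percentages, but both lots attach and grow equally, so they share the handicap. It also makes saturation, which would compress the ratio, unlikely.

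By 24 hours I have had time to make and mature GFP. It is stable and inside me, so washing, trypsin and straining won't erase it.

I therefore expect the better lot to give about twice the GFP-positive percentage, for example 10% against 5%, although those absolute values are only illustrative. The comparison is a sound basis for choosing that lot.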